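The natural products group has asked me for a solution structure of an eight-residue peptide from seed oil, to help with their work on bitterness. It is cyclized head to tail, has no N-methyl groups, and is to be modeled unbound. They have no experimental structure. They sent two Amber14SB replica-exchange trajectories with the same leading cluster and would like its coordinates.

Trajectories like these arise as heated replicas cross barriers and carry new shapes down to room temperature. If a crossing needs concerted ψ flips, both runs can miss it and agree on a wrong basin. Different protocols tend to go wrong in different places while sharing the native basin, so variety matters more than a third repeat.

I'll run Amber96 and Amber14SB in generalized Born solvent, each with replica exchange (eight replicas, 1 μs apiece) and simulated tempering (10 μs, 300–500 K). After dropping the first 10%, I'll take equally many 300 K frames from each protocol and align their backbones. I'll retain the coordinate principal components covering 80% of the variance, apply HDBSCAN, and deliver the largest cluster's centroid. If it differs from their cluster, I'll rerun their setup hotter to see whether theirs fades.

The pooled fractions won't be equilibrium probabilities. Support for this approach also comes mostly from rigid, designed rings, so I'll ask for NMR distances to check this natural one.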